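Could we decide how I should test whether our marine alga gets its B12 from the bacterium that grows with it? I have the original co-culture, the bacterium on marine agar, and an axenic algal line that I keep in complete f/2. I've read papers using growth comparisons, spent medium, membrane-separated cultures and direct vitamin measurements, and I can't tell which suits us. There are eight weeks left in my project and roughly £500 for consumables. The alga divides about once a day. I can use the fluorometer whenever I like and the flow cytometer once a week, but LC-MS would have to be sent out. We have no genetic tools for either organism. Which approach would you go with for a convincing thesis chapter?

I'd use growth comparisons in B12-free f/2 made with artificial seawater. Run four replicates each of the alga alone, with B12 (about 0.4 nM), with washed bacteria, and with both, plus the original co-culture.

- In weeks 1 and 2, deplete the axenic line by serial transfer. Growth must stall and recover with B12, or this test won't work.
- In weeks 3 to 6, follow three transfers with daily fluorescence and weekly cytometry, which also checks axenicity.
- Alongside, test whether filtered co-culture medium and boiled bacterial extract rescue starved algae, using B12 standards to estimate amounts.

Sustained bacterial rescue matching added B12 makes a convincing chapter, with two weeks spare. Skip LC-MS, and use membranes only if live bacteria rescue but filtrate doesn't.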